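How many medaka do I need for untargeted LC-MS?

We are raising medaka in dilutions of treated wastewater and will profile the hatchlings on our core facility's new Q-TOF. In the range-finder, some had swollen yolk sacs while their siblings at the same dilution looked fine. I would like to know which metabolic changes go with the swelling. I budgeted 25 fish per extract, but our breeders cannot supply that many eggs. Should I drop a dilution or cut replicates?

**Best answer:** You may not have to do either. Try making each hatchling its own sample. On a sensitive Q-TOF, a single zebrafish aged four to five days can deliver as many filtered features as ten. Your 25-fish extracts might gain no coverage, and they would mix the swollen and healthy animals you want to compare.

Results vary between labs even for zebrafish, and medaka are an extrapolation, so test it first:

1. Freeze-dry tubes containing one, two and ten hatchlings. Bead-mill each in 500 µL of 80% isopropanol and centrifuge.
2. Inject 20 µL for reversed-phase and 4 µL for HILIC, in both polarities.
3. Count only features that exceed the blanks, track dilution and repeat acceptably. Check your key metabolites and their precision too, since matching totals can hide differences.

Unless singles clearly fall short, score and freeze every fish separately, then run 8–12 per dilution, both swollen and normal, alongside sibling controls. Combine spare controls only to make a technical reference, diluted to one fish equivalent.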